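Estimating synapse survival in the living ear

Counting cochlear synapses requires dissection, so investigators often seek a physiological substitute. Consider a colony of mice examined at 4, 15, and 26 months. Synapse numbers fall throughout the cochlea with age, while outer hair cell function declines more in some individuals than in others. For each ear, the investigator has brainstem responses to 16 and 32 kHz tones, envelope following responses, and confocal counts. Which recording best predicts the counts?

The answer depends on the sound level at which the brainstem response is read. Intuition favors 80 dB SPL, where outer hair cell amplification matters less. In practice, wave 1 amplitude at 60 dB SPL predicts broad loss more accurately, trimming the error by roughly a fifth. This brings it about level with the best envelope following response, so a comparison made only at 80 dB gives the envelope measure a misleading edge. Growth slopes offer no improvement. The explanation remains uncertain: losing fibers may affect weaker sounds more, and intense tones excite regions far from the place being counted.

The investigator should measure wave 1 at 60 dB SPL, averaging enough to resolve it in the most impaired ears, and regress frequency-matched counts on that amplitude. Separate fits for 70 dB, 80 dB, and the envelope response provide comparisons, with the last adjusted for otoacoustic emissions. Prediction errors should come from cross-validation that withholds entire animals.

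This local check matters because the guidance rests on one strain. It does not extend to focal damage shortly after noise, and it is untested in humans.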